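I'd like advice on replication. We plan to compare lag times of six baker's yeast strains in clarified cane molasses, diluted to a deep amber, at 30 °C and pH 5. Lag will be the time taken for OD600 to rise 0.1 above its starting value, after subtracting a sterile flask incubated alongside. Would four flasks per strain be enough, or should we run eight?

Before choosing a number, consider that you are timing a small rise above a substantial background. If that background drifts, the crossing time moves, and repetition only makes the wrong time more precise. In lamp-lit brain slices, recordings from the voltage indicator Archon1 sink unexpectedly quickly, possibly because the surrounding tissue's fluorescence is dying away.

Your background is molasses colour. A strain that removed some would reach the threshold late, and differences in colour removal could pass for differences in lag. I don't know that your yeasts do this, but Clostridium thermocellum can lighten poplar hydrolysate enough to mask modest growth, which a sterile blank cannot detect.

Run a pilot with all six strains first. From inoculation until past the threshold, read each sample against water, spin it, and promptly read the supernatant at the same dilution and path length. If the supernatants track the sterile flask throughout, keep your method. Otherwise, calculate lag from whole-culture OD minus that culture's supernatant OD, and check apparent non-starters by counting cells. Then use the scatter in those lag times to choose between four flasks and eight.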